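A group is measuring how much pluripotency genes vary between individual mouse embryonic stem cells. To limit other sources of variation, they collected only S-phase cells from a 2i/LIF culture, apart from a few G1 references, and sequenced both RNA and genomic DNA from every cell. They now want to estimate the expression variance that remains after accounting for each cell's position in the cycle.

The adjustment needs a covariate that tracks progress. A default Seurat score is mean marker expression minus mean control expression. Because controls are only coarsely matched, scores need not center on zero, and double negatives need not stop at a quarter. Here they can be the majority, all labeled G1, with sparse S and G2/M calls marking early and late S. Adjusting for those labels would leave progression in the residuals.

DNA offers a physical covariate. Replication doubles a locus, so its relative read depth roughly doubles. Dividing counts in 40–80 kb bins by the G1 reference removes shared coverage bias and leaves two levels, which a two-state hidden Markov model separates. It follows that progress is:

r = 100 × replicated bins / analyzed bins.

Exclude X, abnormal chromosomes and blacklisted regions. Coverage looks nearly uniform at either extreme, so retain r from 10 to 90.

For each gene, fit the generalized additive model log expression = f(r) + residual. The residual variance, which still includes technical noise, is the quantity sought. Significant curves also identify local progression markers, which should not be assumed to work in other cell types.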